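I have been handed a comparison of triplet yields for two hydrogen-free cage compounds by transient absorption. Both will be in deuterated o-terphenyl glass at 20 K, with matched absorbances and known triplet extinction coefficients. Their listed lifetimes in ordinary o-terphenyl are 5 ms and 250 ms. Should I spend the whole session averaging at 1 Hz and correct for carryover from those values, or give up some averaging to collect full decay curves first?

The correction would assume that both decays survive a change of host unaltered, and one of them is extremely slow. Because loss rates add, subtracting the same small amount does almost nothing to a large total and a great deal to a small one. Sharing a host therefore doesn't make the error cancel.

My compounds decay at 200 s⁻¹ and 4 s⁻¹. Suppose the deuterated glass removes 1.4 s⁻¹ from each. The first hardly changes, but the second stretches to about 385 ms, and its survival between flashes rises from 2% to 7%. With the pre-flash baseline subtracted, I would undercorrect for molecules still unavailable for excitation, and underestimate that compound's yield.

I don't know that o-terphenyl behaves this way. But deuterating frozen toluene is enough to add about a third to a hydrogen-free fullerene's triplet lifetime, probably through the solvent's vibrations, so I have good reason to check.

The decay curves come first. For the slow compound I will expect something near 350 ms, leave room for more, and record 3 s traces at 0.2 Hz. From the fitted lifetime I will choose f ≤ 1/(4.6τ), keeping carryover to about 1%. I will start averaging once halving that rate changes neither the amplitude per flash nor the lifetime.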